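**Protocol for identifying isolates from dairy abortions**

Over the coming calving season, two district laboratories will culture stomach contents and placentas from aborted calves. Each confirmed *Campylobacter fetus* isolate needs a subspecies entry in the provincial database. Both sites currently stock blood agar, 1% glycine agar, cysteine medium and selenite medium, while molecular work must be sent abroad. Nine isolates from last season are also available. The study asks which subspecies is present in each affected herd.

Both sites will replace the single glycine plate with a series, and a *fetus* entry will require growth at a concentration exceeding 1.1%. Because *venerealis* tolerance extends to 1.1%, the stocked plate alone could conceal notifiable disease.

Media will contain 0, 1.0, 1.1, 1.2, 1.3 or 1.5% glycine (w/v). Weighing must allow for the added blood, as 0.1% is just 1 g/L. Staff will inoculate two plates per level at McFarland 1 and note the highest level with clear growth after about 72 hours at 36–37°C under microaerobic conditions.

| Growth exceeding 1.1% | H2S and selenite | Presumptive entry |
|---|---|---|
| Present | Both positive | *fetus* |
| Absent | Both positive | *venerealis* biovar intermedius |
| Absent | Both negative | Classical *venerealis* |

Evidence for this scheme is still sparse. Each site will first show that genotyped strains of all three types grow on glycine-free agar and sort correctly on its own series.

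Entries will list the levels tested. Ambiguous isolates, presumptive *venerealis* and any isolate affecting breeding certification will go abroad for genetic typing.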